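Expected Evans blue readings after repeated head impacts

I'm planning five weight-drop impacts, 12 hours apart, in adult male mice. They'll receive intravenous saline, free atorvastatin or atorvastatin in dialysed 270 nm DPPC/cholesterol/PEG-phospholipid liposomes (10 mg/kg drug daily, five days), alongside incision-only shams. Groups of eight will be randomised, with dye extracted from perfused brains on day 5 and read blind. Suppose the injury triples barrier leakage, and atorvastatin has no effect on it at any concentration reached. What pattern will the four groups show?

Evans blue binds plasma albumin, which an intact blood–brain barrier largely excludes. Perfusion clears the dye from the vessels, so what you extract mainly reflects albumin that escaped into the tissue while the dye was circulating. A treatment will shift that reading chiefly by changing how leaky the vessels are.

With atorvastatin inactive, the remaining question is whether the liposomes could do this themselves, since there is no empty-liposome group. They would have to seal or damage the barrier enough to show against a threefold injury effect and the scatter among eight mice. That is unlikely with this formulation. DPPC and cholesterol are ordinary membrane lipids, the PEG-coated particles lack the strong positive charge associated with endothelial damage, and dialysis removes most residual solvent. Particles of 270 nm are cleared mainly by the liver and spleen, and the small fraction reaching injured brain should do little to albumin leakage.

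Expect one low group and three similarly high ones. Setting the sham mean for dye per gram of brain at 1, the saline, free atorvastatin and liposomal atorvastatin groups should each be about 3. Individual injured mice will vary, so their group means will not be identical, but all three should sit clearly above the shams, with no systematic difference between saline and either formulation.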